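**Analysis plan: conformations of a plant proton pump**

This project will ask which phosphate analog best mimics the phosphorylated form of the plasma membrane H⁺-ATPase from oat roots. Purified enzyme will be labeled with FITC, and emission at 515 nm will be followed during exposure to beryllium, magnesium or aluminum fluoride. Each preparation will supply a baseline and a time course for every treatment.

**Exclusion.** Aluminum fluoride traces will receive no conformational interpretation by default. Nonspecific FITC quenching could outweigh the true response and distort a three-way ranking. Controls lacking label or fluoride cannot detect an effect that requires both. The aluminum state will be examined structurally.

**Primary comparison.** Beryllium and magnesium fluoride will be compared, in direction and magnitude, with true E2P. We will initially use 5 mM MgCl₂ and 5 mM phosphate, and verify that phosphoenzyme forms. The outcome will be 100 × (plateau − baseline)/baseline, read after at least seven half-times and corrected for dilution and drift.

**Validation.** Fluorescence half-times within about twofold of inhibition or phosphorylation half-times will count as support for binding. All complete mixtures will be applied to free dye and denatured labeled enzyme, with pH recorded.

**Exception.** The artifact is known from the gastric enzyme and may differ in oat. Aluminum will be admitted only if a fully inhibitory concentration leaves both interference controls unchanged. No quenching subtraction will be used, because bound and free dye may differ in sensitivity.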